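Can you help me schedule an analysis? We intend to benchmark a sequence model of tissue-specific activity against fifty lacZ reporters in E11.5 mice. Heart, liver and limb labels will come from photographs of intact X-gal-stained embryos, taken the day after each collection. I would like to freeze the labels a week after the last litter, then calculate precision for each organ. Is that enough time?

The date depends on when your labels can be trusted, and they come from a view in which some organs are easier to read than others. Dye in a naturally dark part of a specimen may be overlooked, or ascribed to whatever adjoins it. When those readings become the answer key, correct predictions get marked wrong.

Your liver labels carry that risk. Whole-mount inspection can miss real liver staining while appearing decisive, probably because the organ is coloured by blood and sits right under the heart. The model's liver precision could look poorer than it is, and more photographs would not reliably repair it.

Tie the freeze to completed histology instead. Send embryos for sectioning as the litters come in, starting with heart-positive enhancers and those accessible in fetal liver, however clear their pictures are. Book a special processing run now, because routine embedding uses xylene, which can dissolve the blue deposit. You need graded ethanols followed by paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes per bath, then 5 µm sections through heart and liver. Leave time for a second round to confirm new liver domains in independent embryos. Mark unsectioned liver negatives "not detected in whole mount", and don't count them as established errors by the model.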